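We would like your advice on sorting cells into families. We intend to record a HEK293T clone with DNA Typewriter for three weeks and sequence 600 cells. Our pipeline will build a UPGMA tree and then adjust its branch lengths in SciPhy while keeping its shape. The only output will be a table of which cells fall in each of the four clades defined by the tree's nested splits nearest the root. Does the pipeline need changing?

You can keep it. Re-dating causes trouble when the new branching times feed a growth estimate, which more than doubles for HEK293T Typewriter data. For that job you would infer topology and times jointly, or rescale the tree linearly. Your table uses only the pattern of splits, and re-dating a fixed topology cannot move any cell between clades. Membership will be exactly what UPGMA gave you. Build the tree from order-aware distances, split at the root and once more in each daughter clade, and list the cells in the four groups.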